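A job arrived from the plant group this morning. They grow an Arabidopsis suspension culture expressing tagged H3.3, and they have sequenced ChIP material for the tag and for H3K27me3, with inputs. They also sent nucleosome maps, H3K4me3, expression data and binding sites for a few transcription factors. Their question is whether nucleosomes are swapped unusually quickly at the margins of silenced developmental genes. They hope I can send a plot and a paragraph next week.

Nothing they sent measures swapping directly. H3.3 tells me which variant gets deposited and stays, and its broad agreement with turnover can fail at particular sites. In cultured fly cells, dCTCF-bound H3K27me3 boundaries have a low-salt H3.3 peak but less new-histone labeling than their neighbors, whereas GAGA factor sites are high in both. Those are averages from a single line and predict no direction in plants, but they stop me from assuming one. My first request will be metabolic labeling of new histones, along the lines of CATCH-IT, in this same culture.

Meanwhile, I can place the margins, provided the culture is uniform enough to give sharp transitions. I will bin input-normalized H3K27me3 at 200 bp and score T = (L − R)/√min(L, R), with L and R the means on each side, floored above zero. Flanks of 4 kb will give candidates against a cutoff from randomly resampled bins. The bin with the largest |T(4 kb) × T(600 bp)| will fix each position.

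Then I will put euchromatin on the right throughout and verify that H3K4me3 and expression are higher there. I must separate margins by the factors bound within 1 kb, or a slow class could vanish inside a fast one. Each factor's sites away from margins will serve for comparison.

Every class gets three curves, for H3.3, labeling and nucleosome density. My answer comes from whether labeling at the H3.3 summit lies above or below its flanks. The fly GAGA control is unavailable, so I will try highly expressed genes and check that both signals rise. Any dip must also persist once I allow for occupancy.

If labeling cannot be done by next week, my paragraph will describe where H3.3 is enriched on average and say that the exchange rate remains unmeasured.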